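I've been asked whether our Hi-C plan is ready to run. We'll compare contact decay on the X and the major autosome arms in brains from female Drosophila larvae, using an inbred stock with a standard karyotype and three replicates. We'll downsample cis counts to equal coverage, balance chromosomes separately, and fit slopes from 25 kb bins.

Uneven sequencing depth is the usual objection, but the downsampling handles it.

I do pause whenever a comparison might set a partnered structure against a solitary one, since separation can change shape as well as signal. A male X would be such a case. Modelled without its homolog, a chromosome decays more slowly despite identical chromatin states, probably through added flexibility, and matching coverage wouldn't remove that.

But these larvae are female, with normal chromosomes. The X has a homolog to pair with, just as every autosome does, so no lone fibre enters the comparison. I'll approve the plan as written: balance without the first two diagonals, fit the log-log medians over 50–375 kb if linear, and judge the X against the spread among arms and replicates.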